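Port boundaries are used to divide fishing vessels' tracks into trips, with a cut wherever a position falls inside one. Transmitters sometimes go silent near harbour, so real visits are missed and separate trips merge.

Screens of bacterial extracts use a score threshold to find proteins that bind the signalling molecule pppGpp. Selective binders can fall just short, probably because other proteins capture the probe and raise the background. Both methods demand evidence that some real cases cannot supply.

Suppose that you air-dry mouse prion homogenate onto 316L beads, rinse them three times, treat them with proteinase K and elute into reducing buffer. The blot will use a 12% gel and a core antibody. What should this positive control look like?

Expecting one fixed signature makes atypical positives vanish from the record. Here the customary 6–8 kDa downshift corresponds to the harbour position or passing score, and requiring it could make you discard a good control.

Resistant prion protein (PrP) on steel can give weaker bands at the undigested 25–35 kDa, possibly through shielding by the surface. Confirm the pattern for your strain.

1. Prepare matched uninfected beads, and check that both sets show PrP undigested.
2. Digest both, alongside free homogenates, at 25 µg/mL for 30 minutes at 37°C.
3. Confirm that uninfected samples clear and infected homogenate shifts.
4. Accept persisting signal on infected beads, shifted or not.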